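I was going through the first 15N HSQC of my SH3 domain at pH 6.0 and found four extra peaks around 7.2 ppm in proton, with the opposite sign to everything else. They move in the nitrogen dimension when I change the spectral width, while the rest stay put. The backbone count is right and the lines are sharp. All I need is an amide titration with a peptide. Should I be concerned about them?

No, these are almost certainly folded arginine side-chain Nε/Hε signals, which are normal at pH 6.0. Their true nitrogen shift is near 85 ppm, outside your window, so their apparent position depends on the spectral width. The usual half-dwell initial delay inverts peaks that fold once.

For the titration:

1. Choose a width that keeps them clear of backbone peaks, since overlap can cancel signal, and keep the width and carrier fixed throughout.
2. Match the peptide stock's buffer and pH to the protein's, because residual TFA can cause shifts that mimic binding.
3. Leave them out of the backbone analysis, though any movement may report on binding.

If you want confirmation, subtracting your nitrogen width in ppm from their apparent shifts should give roughly 85 ppm.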